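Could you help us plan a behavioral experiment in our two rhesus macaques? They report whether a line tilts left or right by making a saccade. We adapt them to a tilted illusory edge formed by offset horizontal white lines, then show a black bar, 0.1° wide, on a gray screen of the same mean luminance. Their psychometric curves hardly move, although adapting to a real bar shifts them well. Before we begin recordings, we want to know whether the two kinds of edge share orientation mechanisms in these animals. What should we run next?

Run the test again with the bar lying among horizontal white lines. At present the whole texture vanishes between adaptation and test, and such a change of background can weaken an aftereffect even when mean luminance stays constant. Your unmoved curves could occur with shared mechanisms.

1. Make the main test background from the adaptor, keeping line orientation, width, spacing and luminance, plus field luminance and aperture. Take out the offsets so that the edge disappears, put the unbroken lines halfway between the adapting lines' positions, and draw the bar over them.
2. Check the role of line crossings with a version that leaves a clear 0.5° strip for the bar. Scatter the line ends by up to 0.3° so that they create no new edge.
3. Include plain gray and short vertical lines as mismatches at the same mean luminance. Give the two short-line displays equal total line length, and jitter the vertical lines' positions so that the monkeys cannot read tilt from gaps.
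4. Collect unadapted trials on all four backgrounds and counterbalance the adaptation blocks. Fit P(clockwise) = 1/(1 + exp(−a(x − b))) against bar orientation x. Adapted b minus baseline b on the same background is the aftereffect.
5. Compare matched with mismatched shifts in each animal, keeping real-bar adaptation as a reference. Expect any recovered transfer to stay well below that reference.
6. See whether the lines lower a, which would mean that the bar is harder to judge. If sessions allow, cross two backgrounds between adaptor and test. Similarity favors both matched pairings, while salience favors a conspicuous adaptor with a faint test.

Keep the bar black unless you pilot alternatives. The evidence rests on few human observers and the mechanism is unsettled, so let each monkey's own comparison tell you how much the background matters.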